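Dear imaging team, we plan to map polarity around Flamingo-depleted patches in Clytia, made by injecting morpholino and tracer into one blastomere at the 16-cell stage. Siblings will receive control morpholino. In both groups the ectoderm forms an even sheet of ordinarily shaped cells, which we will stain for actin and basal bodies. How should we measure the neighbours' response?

Dear colleagues, when altered cells sit among normal ones, the way they got there can have effects that are mistaken for the alteration's. In Clytia, a graft that heals into a raised rosette can serve as an aboral pole with no knockdown, probably through strain or changed adhesion. That requires a physical disturbance, though. Your patches grow in place within an undistorted sheet, so there is no graft integration to score.

Ordinary confocal imaging will do. Measure each cell's angle from its apical centroid to its basal body, counting offsets below 1 µm as unpolarised. Compare oral, lateral and aboral neighbours with those of control patches, using embryos as replicates.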